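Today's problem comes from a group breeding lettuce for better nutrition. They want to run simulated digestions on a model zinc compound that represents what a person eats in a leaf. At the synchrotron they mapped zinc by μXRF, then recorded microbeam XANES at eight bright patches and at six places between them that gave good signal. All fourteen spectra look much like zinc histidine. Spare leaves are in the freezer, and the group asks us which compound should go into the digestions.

You probably want to say zinc histidine. But ask why those six places gave good signal. A microbeam needs plenty of zinc, so they may be fairly rich too. Their agreement with the patches tells us nothing about the faint remainder, which could hold most of the zinc on another ligand. And people eat the whole leaf.

So the first step, and the one that matters most, is to record bulk XANES on those spare leaves and compare it with the patches. Keep them frozen, or put a broad beam on intact material, because grinding fresh leaves can mix zinc with vacuolar acids.

Second, place all fourteen points on the map's intensity histogram, allowing for thickness, and call each high, moderate or low. If none is low, count longer, widen the beam or sum weak spectra.

Third, take a representative map and divide the background-subtracted counts in the intensity range you sampled by the total. Call that w. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest. Suppose w is 0.25 and f is 0.8. Since f_rest could be anything from zero to one, histidine could bind anywhere from 20% to 95% of the zinc.

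Fourth, fit everything with the same standards and energy calibration. Histidine gives an edge about 1 eV below malate and a lower, broader white line. Check the EXAFS, expecting Zn–O/N distances of about 1.96–2.03 Å for tetrahedral zinc and 2.06–2.12 Å for octahedral. Remember that fitted malate may also be citrate or hydrated zinc.

Fifth, try rebuilding the bulk spectrum from the microbeam spectra. Failure suggests a missed pool or a preparation artifact.

Evidence for such mismatches is thin, and it cannot tell us what lettuce will do. Let the bulk fit choose the compound or mixture. Until then, the choice remains open.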